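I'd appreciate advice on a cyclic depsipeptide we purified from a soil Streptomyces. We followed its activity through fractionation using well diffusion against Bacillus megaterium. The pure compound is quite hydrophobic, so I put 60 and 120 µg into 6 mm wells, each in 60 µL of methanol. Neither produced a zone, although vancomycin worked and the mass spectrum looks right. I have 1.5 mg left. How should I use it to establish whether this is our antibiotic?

Go down in dose first. Limited solubility would suggest that your wells were already giving the greatest possible response, but compounds like this can inhibit strongly at a few micrograms and leave no zone at ten times that. Your two blanks leave the question open.

From one stock, prepare 0.06, 0.6, 6, 60 and 120 µg per well, each in 60 µL, which spans 0.001 to 2 mg/mL. Run them well apart on the same lawn, with a methanol control and replicate plates. If only the diluted samples inhibit, you have also excluded a dead stock and an unresponsive lawn.

Next, use twofold spacing around the strongest response, particularly between the last active dose and the blank above it. Graph everything and state the lowest active, best and highest active doses. Do not force a plateau through falling values.

This pattern rests on very limited evidence, and its cause is unknown. If you see it, inspect the wells for precipitate and read a complete broth dilution series. Continued inhibition at high concentrations in broth would suggest, without proving, a delivery problem in agar.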